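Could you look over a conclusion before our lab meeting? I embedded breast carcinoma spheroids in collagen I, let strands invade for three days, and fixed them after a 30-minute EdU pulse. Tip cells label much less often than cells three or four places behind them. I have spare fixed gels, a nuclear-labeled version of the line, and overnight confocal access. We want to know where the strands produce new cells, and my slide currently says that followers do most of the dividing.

Hold that slide until you have counted mitoses. EdU marks where DNA is copied, but cells can replicate at the rear and swap forward during G2. Leaders can therefore label least and still divide most often. Two-color FUCCI would not settle this, because it pools S with G2.

1. Stain the spare gels for EdU, cyclin B1, phospho-histone H3 (pHH3), and Ki-67. Score cytoplasmic cyclin B1 without pHH3 as G2, and use pHH3 for M.
2. Plot raw fractions, G2/S, and M/Ki-67 by rank from the tip. Fixed positions and uniform phase durations give flat ratios, so a tipward rise suggests drift. Predict divisions per cell from the raw mitotic fraction.
3. Pulse fresh gels for 15 to 120 minutes and fix immediately. With drift, older, EdU-negative G2 cells lie ahead of younger, labeled ones.
4. Film the strands and count divisions per cell-hour at each rank. Align about a hundred tracks backward from division and average their signed velocity relative to the tip, looking for forward movement in G2.

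Results differ between labs, so let these checks in your own line decide what the slide says.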